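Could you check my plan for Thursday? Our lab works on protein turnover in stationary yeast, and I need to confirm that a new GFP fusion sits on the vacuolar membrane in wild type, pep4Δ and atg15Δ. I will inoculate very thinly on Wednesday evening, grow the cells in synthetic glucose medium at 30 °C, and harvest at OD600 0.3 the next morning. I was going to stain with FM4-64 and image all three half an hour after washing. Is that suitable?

The speed at which FM4-64 reaches the vacuole depends on growth phase. Early stationary cells call for around 3 hours, and your two mutants would then need individual timing because they often remain incompletely labelled. At OD600 0.3 after overnight growth, though, your cells will be growing exponentially, so keep your half hour. Pulse and wash the three strains together, chase at 30 °C, and take green, red and transmitted light images. Then check whether GFP follows the red rim. Thursday's experiment needs no extended chase.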